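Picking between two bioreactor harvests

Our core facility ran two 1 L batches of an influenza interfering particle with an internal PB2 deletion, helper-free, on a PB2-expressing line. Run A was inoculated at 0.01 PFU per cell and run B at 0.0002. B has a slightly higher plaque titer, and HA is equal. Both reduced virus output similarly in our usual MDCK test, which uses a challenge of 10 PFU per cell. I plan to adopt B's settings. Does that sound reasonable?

You don't yet have a measurement that can separate these runs. A challenge of 10 tends to flatten differences in potency, so retest with 0.01 PFU per cell before deciding.

There is a particular reason to doubt B. Your producer line makes PB2, which frees the particles from needing the deleted segment at all. Any that lack it still contribute PFU and HA. At 0.0002, they usually enter cells alone and pass the omission on through several rounds, whereas co-infection would have put the segment back. Suppression can end up weaker by upwards of an order of magnitude.

For the retest, use cells without PB2, add matched volumes of A or B, and compare their virus output with a challenge-only control. Plaque that output on cells without PB2 as well. HA would mix defective progeny into the answer.

Next, extract RNA from each harvest's particles. Quantify the interfering RNA by RT-qPCR with one primer bridging the deletion, then divide by the mean copy number of segments 5 and 8. If 5 and 8 match but B's quotient is lower, loss of the segment is likely. Do this in replicate, and don't trust B's small titer lead either, since both assays can wander by 40–50%. Also amplify every segment by RT-PCR to look for newly arisen deletions. A tidy gel won't prove that all particles contain your RNA.

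Before fixing the process, put a tenfold production series from 0.1 down to 0.0001 through the same tests. Take each culture at its own PFU peak, before activity declines. Let interference choose the winner, with RNA content and PFU jointly corroborating it, because the most RNA need not mean the most activity. Verify again at reactor scale and with each new seed.

Support for this comes from only one construct and producer line, and the loss has not been seen particle by particle. Your A versus B retest will show whether potency suffers in your hands.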